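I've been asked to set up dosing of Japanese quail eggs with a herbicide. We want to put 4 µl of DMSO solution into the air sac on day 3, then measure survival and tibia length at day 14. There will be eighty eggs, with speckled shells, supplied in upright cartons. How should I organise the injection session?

I'll be placing neat solvent in one spot, close to something that can shift under gravity. In any such arrangement, orientation and waiting time may decide how much reaches the target before dilution.

Early chicken embryos reportedly suffer more deaths after only minutes upright following this treatment, probably because they float up under the air sac. Quail embryos also ride on top of the yolk, so using those cartons as work racks might inflate mortality that I'd blame on the herbicide. For quail, that is only a suspicion.

A small vehicle pilot, comparing immediate laying down with ten minutes upright and including uninjected eggs, should reveal any large penalty. Meanwhile I'll build a rack that holds these little eggs sideways. I'll dose one, seal it and lay it down within seconds, before taking the next, alternate treatments, and incubate them all horizontally.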